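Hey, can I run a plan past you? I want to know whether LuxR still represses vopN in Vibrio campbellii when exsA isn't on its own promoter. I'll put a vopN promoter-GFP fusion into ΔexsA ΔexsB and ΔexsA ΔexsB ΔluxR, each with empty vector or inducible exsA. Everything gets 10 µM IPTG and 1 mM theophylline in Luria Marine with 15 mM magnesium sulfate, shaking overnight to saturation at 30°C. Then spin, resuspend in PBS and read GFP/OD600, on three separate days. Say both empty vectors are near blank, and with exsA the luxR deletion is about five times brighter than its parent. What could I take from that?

The comparison depends on LuxR being active in the parent and on both strains receiving similar amounts of ExsA. Growth to saturation suits the first requirement, since LuxR is abundant at high density. The near-blank empty vectors also show that removing LuxR doesn't switch this reporter on without ExsA.

My first question would be whether the luxR deletion changes expression generally, through plasmid copy number, induction or accumulation of stable GFP overnight. LuxR has a large regulon, so modest differences are possible. But the strains share the constructs, inducers and medium, and there is no particular reason to expect a synthetic induction system to differ enough to give fivefold. An ExsA blot would be a useful confirmation, though I wouldn't hold up the experiment for it.

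I also considered the optics, because LuxR controls bioluminescence and can affect how cells scatter light. Any glow would add signal to the parent, working against your result, and its empty-vector control shows that this is negligible. Resuspending in PBS removes the medium's fluorescence, and a fivefold error in OD600 is implausible for evenly suspended cultures.

So I would take it that LuxR still represses ExsA-dependent vopN promoter activity when exsA is expressed from a foreign promoter. Repression of the native exsBA promoter therefore isn't the whole explanation, and the remaining effect doesn't need ExsB. It doesn't establish that LuxR binds at vopN, because the machinery controlling ExsA activity is still present. For example, repressing exsC would leave more ExsD free to inhibit ExsA and would give this same pattern. To separate those routes, I'd test LuxR binding at the exsC and vopN promoters and repeat the comparison without exsD, where the difference should largely collapse if it runs through that cascade.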